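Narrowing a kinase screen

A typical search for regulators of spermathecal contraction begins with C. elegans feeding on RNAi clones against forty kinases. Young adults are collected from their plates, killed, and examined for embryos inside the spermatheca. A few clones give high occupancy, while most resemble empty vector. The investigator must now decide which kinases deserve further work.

Promote the high scorers, but film the rest before rejecting any. A knockdown with ordinary occupancy can fail most transits once the worm is held still, possibly because crawling helps squeeze embryos out. Larger counts will not reliably uncover this. Immobilize live young adults on 5% agarose with 0.05 µm polystyrene beads, and record the first ovulation until exit or for 30 minutes, scoring unfinished transits as failures. Drop a kinase only if outcomes and timings also match identically mounted controls. How often counts miss genes is unknown, so unfilmed candidates remain unresolved.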